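How much of a number belongs to the thing on its label? In the Congo red assay, dye missing from a culture's liquid is called polysaccharide-bound. Yet gentamicin, added to maintain a plasmid, can bring dye out of solution by itself, and the bacteria get the credit.

Or consider attaching dye to virus-like particles. A minority of stray cellular vesicles in the tube can take up nearly all of it, while the intended particles stay almost dark. In each case an uncounted contributor swells the result.

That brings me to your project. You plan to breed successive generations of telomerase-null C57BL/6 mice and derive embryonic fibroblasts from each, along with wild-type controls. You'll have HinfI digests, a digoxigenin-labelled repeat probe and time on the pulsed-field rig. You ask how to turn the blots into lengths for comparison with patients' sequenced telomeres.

A fragment's length also has two contributors, and ignoring one enlarges the other. Your counterpart to the precipitate and the vesicles is subtelomeric DNA. Count it as telomere, and you may report that your mice resemble healthy people when their repeats are much shorter.

HinfI leaves about 10 kb of it on these fragments. You can't omit it like an antibiotic, so let your generations measure it. Quantify the DNA after digestion and load every lane equally on one gel. Plot mean fragment length against summed probe signal, check linearity, and extrapolate to zero signal. Confirm that intercept on a second gel, and subtract it from each mean before making any comparison with patients.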